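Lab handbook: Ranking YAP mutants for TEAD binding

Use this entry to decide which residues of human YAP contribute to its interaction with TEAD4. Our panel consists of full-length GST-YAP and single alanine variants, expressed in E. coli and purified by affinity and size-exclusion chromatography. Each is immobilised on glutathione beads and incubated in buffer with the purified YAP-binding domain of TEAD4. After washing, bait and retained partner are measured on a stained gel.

1. Confirm the source of the bait, because it determines the controls. In mammalian cells, a substitution could increase inhibitory phosphorylation at S127 and lower TEAD recovery indirectly, which would call for phosphorylation blots and matching S127A doubles. Our bacterial YAP is unphosphorylated at that site and meets no kinase in the assay. Proceed with wild type and single mutants alone.
2. Load equal amounts of intact bait and include GST by itself. This keeps loading differences and bead background from being read as changes in binding.
3. Test several TEAD4 concentrations with identical washes, since a saturating concentration can conceal a weakened interaction.
4. Subtract the GST background, divide retained TEAD4 by recovered bait, and express the ratio relative to wild type on the same gel. Repeat independently to see which differences hold.
5. Inspect weak binders for degradation or aggregation, as damaged protein also binds poorly.
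6. Report reproducible losses as residues that contribute to binding. They may touch TEAD4 or support the local structure that does, and a pull-down cannot separate those roles.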